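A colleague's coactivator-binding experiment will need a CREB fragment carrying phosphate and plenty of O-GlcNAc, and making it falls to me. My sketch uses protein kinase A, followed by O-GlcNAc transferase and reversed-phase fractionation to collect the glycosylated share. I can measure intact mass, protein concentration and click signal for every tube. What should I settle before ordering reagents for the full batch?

I need to know whether the column can enrich this fragment once it carries phosphate. My reason comes from full-length S262A tau in vitro. Its glycosylated forms enrich on C8 before phosphorylation, but the sparse evidence shows no enrichment by MALDI-TOF afterward. Heavy ERK2 phosphorylation improves tau's glycosylation about 1.4-fold, yet I can't assume either effect for CREB and PKA.

I'll split a small batch, phosphorylate half, and give both halves the same transferase treatment. After fractionating, I'll plot click signal per protein across each peak. A trend reveals enrichment without my having to resolve masses.

I also need occupancy at the site the coactivator recognizes, compared with an unglycosylated control. In extract-treated tau, sugar lowers phosphorylation at one nearby serine while hardly shifting the total.

Two flat profiles will send me to try another separation or ligation. Two enriched profiles will let me pick by yield and site pattern. If only the kinase-free half enriches, I'll add sugar, fractionate, rework the lean fractions, and phosphorylate the combined rich pool.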